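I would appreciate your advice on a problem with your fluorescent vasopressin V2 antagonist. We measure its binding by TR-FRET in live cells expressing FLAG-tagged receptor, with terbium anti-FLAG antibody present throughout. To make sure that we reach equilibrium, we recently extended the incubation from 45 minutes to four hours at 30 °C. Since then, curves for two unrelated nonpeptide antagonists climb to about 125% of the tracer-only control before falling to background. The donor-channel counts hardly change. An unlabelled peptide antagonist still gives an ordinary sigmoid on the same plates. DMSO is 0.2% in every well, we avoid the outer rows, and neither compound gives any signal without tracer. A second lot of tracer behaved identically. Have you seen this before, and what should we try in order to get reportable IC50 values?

This pattern fits pharmacological chaperoning by nonpeptide V2 antagonists. They enter cells and help immature receptor reach the surface, so over four hours, low concentrations can add more sites than they block. The peptide cannot readily enter, hence its normal curve. Steady donor counts do not argue against this, because without a wash you measure all the terbium antibody, bound or free.

The quickest test is to repeat the four-hour curves with and without brefeldin A (about 5 µg/mL, added 30 minutes earlier), which should remove the hump. To confirm, treat cells for four hours with the peak concentration of compound alone, then chill, label with anti-FLAG and wash before reading. Donor counts should now exceed those of vehicle-treated cells.

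For reportable values, I would use membranes from the same cells, where trafficking cannot occur. If you need intact cells, incubate on ice, allowing longer for equilibration and reading promptly, or keep brefeldin throughout after checking that it leaves the peptide's IC50 unchanged. Don't rely on dropping to room temperature or blocking endocytosis, since neither stops receptor arriving at the surface. Also try reading one plate every 30 minutes at 30 °C, since the IC50s may settle before the hump develops. Only if it persists in membranes would I pursue cooperative binding.

Remeasure the tracer's Kd under your final conditions and report Ki alongside IC50, time and temperature. The existing four-hour curves should not be used, even with the high points removed.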